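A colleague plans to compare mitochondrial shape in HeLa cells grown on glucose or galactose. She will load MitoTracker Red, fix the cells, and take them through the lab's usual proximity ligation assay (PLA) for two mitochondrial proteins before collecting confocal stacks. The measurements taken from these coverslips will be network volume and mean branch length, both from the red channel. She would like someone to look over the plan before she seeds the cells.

Images like these contain two signals, one from dye taken up by living mitochondria and one from PLA spots amplified after fixation. Bench experience in cultured human cells is that MitoTracker-loaded samples show fewer spots, by an unknown amount. If she were counting spots, she should use whole-cell projections of dye-free cells and keep parallel stained coverslips for location. However, volume and branch length both come from the mitochondrial outline, and a missing spot changes neither. She needs no extra coverslips and should go ahead as planned.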